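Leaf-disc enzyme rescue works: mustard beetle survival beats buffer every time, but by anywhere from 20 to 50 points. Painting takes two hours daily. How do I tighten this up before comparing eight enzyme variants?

My best bet is that the dose eaten varies, through uneven painting and differences in leaves. First check your existing runs, though. If buffer survival moves most, standardise the beetles' age and starting condition. If enzyme survival moves most, concentrate on delivery and activity.

Replace the brush with a repeating pipette. Start with 10 to 20 µl per 15 mm disc in buffer containing 0.02% Tween 20, including in controls, then spread with the tip and air-dry. Punch discs from leaves of matched age, randomise them and keep them on damp filter paper. Batch dipping is faster still if you have enzyme to spare. Use single-use aliquots from one prep, and assay disc washes at zero and 24 hours to check that activity lasts.

Next, run a threefold dilution series and compare variants at the dose giving about half-maximal rescue, since saturation will hide differences. Use equal protein amounts and measure each variant's activity separately. Surface protein can itself feed beetles that digest leaves poorly, so even a dead variant may beat buffer. Measure catalytic rescue against boiled reference enzyme, expecting a smaller gap, and check the protein effect with an equal mass of BSA.

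Put all eight variants, the reference enzyme, both protein controls and buffer in every run, splitting clutches across treatments. Four runs of 20 to 25 beetles per treatment, analysed with run as a block, should resolve differences of roughly 20 points. At that size, sampling noise alone could produce your present spread, so record weight gain too, as it usually separates treatments better than survival.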